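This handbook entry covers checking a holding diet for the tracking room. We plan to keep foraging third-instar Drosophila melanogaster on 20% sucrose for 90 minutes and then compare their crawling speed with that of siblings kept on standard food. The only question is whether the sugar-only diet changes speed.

The usual comparison with fed larvae cannot reveal which need changes crawling. That matters when someone credits protein hunger, because this treatment also makes larvae thirsty. Here we ask only whether the diet has an effect, so the comparison is sufficient.

1. Divide one batch between the diets for 90 minutes, so that ages match.
2. Rinse both groups briefly and identically, so that handling matches.
3. Track both under the same conditions, so that speeds are comparable.
4. Expect faster crawling after sucrose, and report the difference as an effect of the diet.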